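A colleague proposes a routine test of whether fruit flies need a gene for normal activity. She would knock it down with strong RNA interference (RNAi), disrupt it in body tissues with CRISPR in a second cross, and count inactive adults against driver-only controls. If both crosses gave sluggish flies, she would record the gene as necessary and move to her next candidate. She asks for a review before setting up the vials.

Counts like these combine the effect of losing a gene with anything else the reagents do, and two treatments can reach the same appearance without the gene being necessary. In Drosophila, adults get stuck in food after either strong RNAi or body-tissue CRISPR against pkm, but not when they inherit a disabled gene. Separate side effects are the likely reason, although compensation in the mutants remains possible.

Her proposal therefore needs two independent inherited nulls, each confirmed by sequencing. She should score them beside her crosses and controls at one temperature, turning the vials over before emergence to keep immobile flies countable. Sluggish nulls would support a requirement, ideally with rescue by the restored gene. Normal nulls would make it dispensable for activity under those conditions.

In the latter case, she should put each reagent into null and wild-type backgrounds, count only true nulls in the first, and compare with reagent-free siblings. Sluggishness that survives removal of the target is an artifact.

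I recommend approving the crosses and holding the "necessary" entry until the nulls support it.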